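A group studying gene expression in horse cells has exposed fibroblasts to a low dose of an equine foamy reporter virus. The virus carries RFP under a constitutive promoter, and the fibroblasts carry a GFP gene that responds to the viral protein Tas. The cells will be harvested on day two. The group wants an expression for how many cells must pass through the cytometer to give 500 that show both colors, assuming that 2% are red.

RFP has its own promoter here, so silent or defective genomes can give red cells without making Tas. A cell is red with probability f, and a red cell is green with probability p. Thus N cells yield k = N × f × p double-positives, giving N = k/(f × p). Linking RFP to Tas would push p toward one by hiding inactive infections. Here Tas must independently start from a weak promoter, so assume p = 0.1, giving 250,000 cells. That value is only a guess for horse cells, so measure it in a pilot.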